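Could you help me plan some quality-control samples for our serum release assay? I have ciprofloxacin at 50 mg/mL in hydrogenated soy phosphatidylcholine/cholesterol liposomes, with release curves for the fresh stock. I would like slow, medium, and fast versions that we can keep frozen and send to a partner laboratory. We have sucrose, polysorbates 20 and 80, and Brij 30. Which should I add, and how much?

A release curve from thawed ciprofloxacin liposomes contains two things: drug that is already free, and drug slowly leaving the vesicles. Surfactant mainly raises the first. The second runs at about half the unfrozen rate, because freezing crystallizes the cargo and lowers its dissolved concentration. Your three versions will therefore differ mostly in starting level, and the fresh curves cannot supply their target values.

1. Use polysorbate 20. Polysorbate 80 agglomerates the lipid on freezing despite sucrose. Brij 30 is compatible, but enlarges vesicles by a few tens of nanometers. Nobody knows why close relatives differ, so test-freeze any replacement.
2. Dilute to 12.5 mg/mL drug with 90 mg/mL sucrose, keeping about 4:1 sucrose to lipid by weight.
3. Prepare 0.05%, 0.1%, and 0.2% surfactant. Expect bursts near a tenth, a sixth, and a third of the drug. Include unfrozen controls and a frozen control without surfactant.
4. Mix, wait thirty minutes, and freeze 1 mL aliquots in liquid nitrogen.
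5. Thaw at room temperature and vortex. Inspect at once and thirty minutes later, discarding anything with deposits or increasing turbidity.
6. Assay promptly in 50% serum at 37°C. At pH 6, escaped drug can crystallize outside the vesicles within a day.
7. From percent free drug at zero and thirty minutes, report the burst, R0, and release of the remainder, 100 × (R30 − R0)/(100 − R0).
8. Overlay each curve on B + (1 − B/100) × F(t), where B is percent burst and F(t) is percent release from the surfactant-free frozen control. Agreement suggests that only the burst changed.

Select final concentrations from the thawed measurements, since most leakage happens during freeze-thaw. These expectations rest on sparse in vitro work with one formulation, so confirm them on replicate vials, including some that have been shipped.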